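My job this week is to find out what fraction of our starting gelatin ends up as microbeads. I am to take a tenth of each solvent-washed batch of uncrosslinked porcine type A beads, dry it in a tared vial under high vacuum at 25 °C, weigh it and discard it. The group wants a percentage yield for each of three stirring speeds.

Weighing too soon would count leftover solvent as gelatin and inflate the yield, so I need thorough drying. Could the vacuum itself mislead me? It does when beads are mixed with water and tested immediately, because it slows their wetting and delays gelation. That work calls for air drying or an hour's soak. My samples go from the balance to the bin without being rehydrated, and wetting speed cannot affect their mass. I will vacuum-dry to constant weight, multiply the net mass by ten, and report it as a percentage of the starting gelatin.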